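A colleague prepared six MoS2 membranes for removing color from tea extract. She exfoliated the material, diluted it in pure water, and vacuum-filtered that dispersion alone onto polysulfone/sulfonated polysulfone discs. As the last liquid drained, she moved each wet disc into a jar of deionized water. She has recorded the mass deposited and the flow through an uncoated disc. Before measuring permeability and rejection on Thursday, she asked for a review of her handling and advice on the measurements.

Keep the membranes wet from preparation through testing, just as she has begun to do. Water between the sheets helps hold the channels open, and it must not be allowed to evaporate.

There is a related case in which going straight into water causes trouble. Coatings assembled by alternate dips in a polycation and MoS2 can lift off this kind of support unless they first get about 10 minutes at 60 °C. They tolerate that treatment because the polycation acts as a spacer. Her films, however, were vacuum-filtered from MoS2 alone. They have no electrostatically assembled layers to secure and no spacer, so drying would restack them irreversibly. Her routine handling is right, and the work can continue in the ordinary way.

1. Leave the discs submerged until Thursday, and have the cell and feed ready before opening a jar.
2. Check each disc for scratches, mount it wet, and cover it with water immediately.
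3. Filter pure water at a fixed pressure until the flow is steady, noting the temperature.
4. Collect permeate over a timed interval. Calculate permeability as volume/(area × time × pressure), using liters, square meters, hours and bar. Compare it with the value for the uncoated disc under the same conditions.
5. Filter a neutral solute such as polyethylene glycol, since water flow alone cannot establish that a membrane is sound. Once the permeate concentration levels off, calculate rejection as 1 − (permeate concentration/feed concentration).
6. Rinse the cell and run the tea extract. Wait for steady readings again, so that initial adsorption of the colored compounds is not counted as rejection.
7. Rinse any disc that will be used again, and return it to water promptly.

The review calls for no change to her preparation or storage.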